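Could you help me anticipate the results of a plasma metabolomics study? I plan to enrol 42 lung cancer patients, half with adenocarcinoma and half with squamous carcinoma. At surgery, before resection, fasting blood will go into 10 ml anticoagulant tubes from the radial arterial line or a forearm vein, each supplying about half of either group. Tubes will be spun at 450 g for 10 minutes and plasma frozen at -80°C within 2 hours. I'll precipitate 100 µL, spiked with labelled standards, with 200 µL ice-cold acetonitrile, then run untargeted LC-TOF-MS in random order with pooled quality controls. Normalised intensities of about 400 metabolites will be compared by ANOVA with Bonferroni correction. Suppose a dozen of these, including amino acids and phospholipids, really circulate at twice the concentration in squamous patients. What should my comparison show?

With about 400 comparisons, your Bonferroni threshold is p < 0.000125, which at 21 patients per group requires a difference of about 1.3 standard deviations. Assuming between-patient variation of roughly 30 to 40%, a doubling is around two standard deviations on a log scale, comfortably above that.

Could mixing arterial and venous blood obscure it? The forearm does extract glucose and release lactate, alanine and glutamine, but fasting arteriovenous differences for most amino acids are roughly a few percent to a few tens of percent, and smaller for phospholipids. Each site also supplies half of each group, so this adds a little scatter without favouring either histology. It is too small to hide a twofold change.

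You should therefore see most or all of the dozen metabolites significantly higher in the squamous group, at about twice the adenocarcinoma intensity. An unusually variable or faint one may miss the cutoff, and metabolites that truly do not differ should yield few false positives, most likely none.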